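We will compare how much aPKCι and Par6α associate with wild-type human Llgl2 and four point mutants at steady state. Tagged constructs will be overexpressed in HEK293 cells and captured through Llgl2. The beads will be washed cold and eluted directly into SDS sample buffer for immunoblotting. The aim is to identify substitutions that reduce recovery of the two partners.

The beads go straight from the last wash into SDS, with no reaction in between. That determines whether their nucleotide state needs attention. When this complex is incubated with ATP at 16 °C, most of the kinase leaves rapidly, and a requirement for Cdc42 and Crumbs3 is missed unless the beads are first loaded with ADP and Mg²⁺. Here, no ATP is added and no release is measured. Everything retained after washing is eluted, so preloading would have nothing to correct.

The analysis will proceed as follows.

1. Each independent transfection will include wild type, every mutant and a tag-only control. Lysate amounts, wash number and handling time will be held constant.
2. Inputs and eluates will be probed for Llgl2, aPKCι and Par6α. Bands will be quantified within the detector's linear range after local background subtraction.
3. Partner signal in the tag-only eluate will be subtracted, and the remainder will be divided by the Llgl2 signal in the same lane to allow for unequal capture.
4. Ratios will be log-transformed and analyzed with construct as a factor and experiment as a block. Bands too faint to quantify will be reported as upper limits.
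5. Each mutant will be compared with wild type using Dunnett's procedure, giving fold changes and 95% confidence intervals. Recovery of aPKCι will be the primary outcome, and recovery of Par6α will be secondary.
6. Inputs will be inspected for poor expression or degradation, either of which could lower recovery without weakening the interaction.

The results will describe association that survives lysis and washing. We will use the standard co-immunoprecipitation without added nucleotide, and will classify a mutant as showing reduced association when its fold-change interval lies wholly below one and its inputs are comparable to wild type.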